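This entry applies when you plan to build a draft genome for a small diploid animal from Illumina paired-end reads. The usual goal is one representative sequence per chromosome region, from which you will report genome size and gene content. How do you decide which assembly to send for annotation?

1. Assemble with several settings, because a single parameter can shatter the result. In the heterozygous nematode *Halicephalobus mephisto*, shattered Platanus and SOAPdenovo2 assemblies come out about half again too long while lacking real sequence. The pattern is unconfirmed in other species, so use these steps as your starting check.
2. Total each assembly twice, with minimum sequence lengths of 200 bp and 1 kb. The nematode's surplus lies mostly between those cutoffs. N50 and BUSCO completeness signal poor quality but do not expose the extra length.
3. Run GenomeScope on k-mer counts from the raw reads. This gives a heterozygosity estimate independent of any assembly.
4. Map the reads to each candidate with BWA-MEM, call SNPs with BCFtools, and divide the count by assembly length. Expanded drafts of the nematode fall far below the GenomeScope value.
5. Reject any candidate with both a steep length drop and low heterozygosity. Deleting its short pieces also deletes real genes, so reassemble with another setting or assembler and annotate a draft that passes.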